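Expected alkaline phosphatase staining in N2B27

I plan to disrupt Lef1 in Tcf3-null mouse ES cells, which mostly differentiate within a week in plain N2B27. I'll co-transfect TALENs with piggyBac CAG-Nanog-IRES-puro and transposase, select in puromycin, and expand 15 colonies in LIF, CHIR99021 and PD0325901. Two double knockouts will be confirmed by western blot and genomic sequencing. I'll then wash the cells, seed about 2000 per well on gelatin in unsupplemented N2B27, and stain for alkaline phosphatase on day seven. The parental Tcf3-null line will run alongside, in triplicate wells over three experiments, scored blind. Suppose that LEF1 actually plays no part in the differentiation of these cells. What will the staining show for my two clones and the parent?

I'll follow one cell that ends up founding a clone. It takes up the TALENs and loses Lef1, but it also receives transposase, which inserts CAG-Nanog-IRES-puro into its genome. It survives puromycin precisely because it makes the transcript encoding Nanog. During expansion in LIF and the two inhibitors, this makes little visible difference, since the medium already keeps it undifferentiated.

Then it is washed and seeded in plain N2B27. Over the next hours the inhibitors are gone, STAT3 signalling fades and its own FGF4 drives ERK again. A parental cell now lets its endogenous Nanog fall and begins to differentiate over the following days. My cloned cell keeps making Nanog from CAG, which needs none of the withdrawn factors. Nothing in the plan removes the cassette, and forced Nanog is well known to sustain self-renewal without LIF, including in serum-free conditions. Lacking TCF3 should only help. Some descendants may silence the transgene, but I wouldn't expect most to do so within a week.

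Could editing and cloning instead have produced a transformed cell that ignores differentiation cues? That would need a rare change in both clones during a short expansion, in a medium that gives it little advantage. I think it unlikely, whereas Nanog expression was directly selected in both.

So even with LEF1 playing no part, I expect both clones to give many compact, alkaline phosphatase-positive colonies on day seven, while the parent is mostly differentiated and weakly stained or negative. That would look just like a rescue by Lef1 loss, and the western and sequencing wouldn't expose the mistake. I would excise the cassette by re-expressing transposase, ideally an excision-only version, and confirm its loss before testing, or remake the knockouts without Nanog. I would also include Tcf3-null cells with intact Lef1 taken through the same steps. Once free of the transgene, the double knockouts should differentiate like the parent.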